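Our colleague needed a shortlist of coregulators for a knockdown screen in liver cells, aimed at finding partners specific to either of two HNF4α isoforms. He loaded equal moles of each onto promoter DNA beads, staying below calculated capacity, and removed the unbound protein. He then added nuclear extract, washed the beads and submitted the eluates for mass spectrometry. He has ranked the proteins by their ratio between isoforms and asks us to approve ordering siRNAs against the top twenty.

The order should wait, because the ranking may reflect loading. Coactivator recovery can fall when more factor is added, despite spare DNA and removal of unbound protein. If one isoform was past its peak, shared partners could appear specific to the other, and the screen would pursue them. Whether HNF4α behaves this way is uncertain, but a dilution series will show it.

He should repeat the full pulldown under unchanged conditions with no factor and with twofold steps from 0.06 to 4 µg of each isoform. His benchmark should be an established coactivator of both that is outside the shortlist. He should also blot for a second coactivator, a shared HNF4α epitope and a factor-independent loading control. Each isoform's working input is the lowest that brings the benchmark close to its maximum above background, provided the second coactivator also recovers well. A maximum at either end calls for more doses. Several-fold differences in input are acceptable.

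He can then rerank from three independent pulldowns, considering both absolute recovery and (signal − no-factor signal) / retained HNF4α. Candidates whose preference survives at neighboring inputs merit testing in cells.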